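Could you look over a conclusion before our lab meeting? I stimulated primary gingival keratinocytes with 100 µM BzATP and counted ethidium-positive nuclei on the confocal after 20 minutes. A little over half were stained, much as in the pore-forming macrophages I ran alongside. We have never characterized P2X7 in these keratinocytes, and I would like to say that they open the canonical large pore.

Matching counts cannot establish that, because ethidium is small enough to enter cells that exclude larger dyes. Run ethidium and TO-PRO-3 in parallel wells of both cell types, with vehicle, BzATP, and BzATP plus a selective P2X7 antagonist. Image every few seconds for at least 20 minutes, and compare positive fractions and onset times, since a final count hides delayed entry. Antagonist-sensitive uptake of both dyes supports your claim. If the macrophages admit both but the keratinocytes admit only ethidium, report ethidium permeability without detectable large-pore formation under these conditions.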